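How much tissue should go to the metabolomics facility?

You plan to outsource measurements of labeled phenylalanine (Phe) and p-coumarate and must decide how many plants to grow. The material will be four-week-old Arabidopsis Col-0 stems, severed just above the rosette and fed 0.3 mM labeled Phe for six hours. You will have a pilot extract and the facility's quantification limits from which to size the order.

The pilot signal comes from all the tissue that went into the tube, averaged by weight. After this feed, free labeled Phe and p-coumarate are about twenty to thirty times more concentrated in the 2 cm nearest the cut than in the remainder. Upper tissue thus adds much weight and comparatively little label. A whole-stem pilot can make the assay look too insensitive, prompting you to grow extra plants when choosing different tissue would strengthen the signal. Unlabeled peaks will give no warning, as those pools are similar along the stem.

Prepare the pilot as follows.

1. Feed from 0.5 mL of medium in a 1.5 mL tube, replenishing it as needed.
2. After six hours, collect only the bottom 2 cm and rinse it three times.
3. Pool ten segments, weigh them, and extract.
4. Compare this extract with the facility's limits, remembering that it represents the fed cut end.

If both compounds are comfortably measurable, grow enough for ten stems per replicate, plus spares, and submit basal segments only.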